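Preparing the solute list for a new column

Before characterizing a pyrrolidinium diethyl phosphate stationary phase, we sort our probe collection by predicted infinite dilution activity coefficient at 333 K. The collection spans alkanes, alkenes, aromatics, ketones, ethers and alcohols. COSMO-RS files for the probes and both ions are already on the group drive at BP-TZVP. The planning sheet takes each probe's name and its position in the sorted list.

Only positions in the list reach the planning sheet. The level matters when absolute values are used, since hydrocarbons in these liquids can be wrong up to tenfold and the cheapest level, BP-SVP-AM1, tends to come closest. The order of a varied collection largely survives those biases.

1. Run BP-TZVP with the existing files, because another level would barely alter the ranking.
2. Sort by γ∞ and enter the positions, which are all the sheet needs.
3. Compare the order with your first measured coefficients, because findings elsewhere are not uniform.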